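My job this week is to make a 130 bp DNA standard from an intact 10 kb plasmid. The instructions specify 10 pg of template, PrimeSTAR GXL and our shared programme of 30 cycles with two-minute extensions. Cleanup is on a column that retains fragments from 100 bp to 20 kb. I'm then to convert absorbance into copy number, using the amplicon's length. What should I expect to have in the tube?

Leftover template won't disturb the absorbance, since there are only 10 pg of it. I'm less comfortable about assuming a single product from a circular template. When facing primers sit on a ring, synthesis can span the small gap between them, or that gap plus a complete lap. Short products usually win in PCR, but that doesn't guarantee that the longer one is absent, and a measurement of total mass can't tell them apart.

Here the extra lap is 10 kb, and the column would keep it. Each long molecule weighs nearly eighty times as much as a short one. Dividing all that mass by the weight of a 130 bp fragment would overstate the number of molecules, and unknowns read against the standard would come out too high.

And I should expect the long product. With GXL, inward primers about 130 bp apart on an 8-11 kb circle yield the entire circle plus the overlap, only a little less efficiently than outward primers would. The reason is unknown. My tube should therefore hold both 130 bp and roughly 10.13 kb DNA, the latter containing an internal copy of each primer site as well as the terminal oligos.

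I'll run the reaction on a gel with markers covering both sizes, excise only the 130 bp band and purify it. Once an aliquot shows a single band, I'll measure the concentration and calculate copies.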